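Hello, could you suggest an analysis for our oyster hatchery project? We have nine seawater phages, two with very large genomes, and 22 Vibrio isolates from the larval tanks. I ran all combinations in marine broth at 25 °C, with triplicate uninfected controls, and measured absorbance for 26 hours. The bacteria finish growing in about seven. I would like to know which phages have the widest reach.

The standard virulence index would stop at hour seven, making any phage that lyses afterwards appear inactive. Certain jumbo phages act that late, though the evidence is too narrow to assume yours do. Here is my plan.

1. Take the area under every curve across the first 24 hours after infection.
2. Score a hit wherever phage leaves less than 80% of the matching control's area, checking that threshold against your triplicates' spread.
3. Rank by hits, however slow.
4. Report separately when each accumulating area first slipped under 80% of the control's.
5. Inspect hits absent at hour seven for a later collapse.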